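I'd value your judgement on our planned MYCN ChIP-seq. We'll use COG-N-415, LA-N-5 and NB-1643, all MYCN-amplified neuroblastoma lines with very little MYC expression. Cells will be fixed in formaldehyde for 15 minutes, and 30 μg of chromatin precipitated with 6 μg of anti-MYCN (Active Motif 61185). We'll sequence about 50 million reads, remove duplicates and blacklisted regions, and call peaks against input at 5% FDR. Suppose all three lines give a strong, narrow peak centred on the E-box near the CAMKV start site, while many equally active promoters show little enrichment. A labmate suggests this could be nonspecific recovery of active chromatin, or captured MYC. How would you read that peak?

What stands out to me is that many equally active promoters show little enrichment. Open, heavily transcribed chromatin can come down nonspecifically in ChIP, and input doesn't fully correct for it. But if that were driving this peak, those other promoters should be enriched too. A strong, narrow summit right on an E-box, repeated in three lines, is what I'd expect from sequence-specific binding by MYCN with MAX.

Could it be MYC? It recognises the same motif, so the position alone can't distinguish them. However, these lines are MYCN-amplified and express very little MYC. The antibody would have to cross-react, and the scarce protein would have to contribute more signal than its abundant intended target in all three lines. That isn't plausible here.

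I'd read the peak as real MYCN occupancy at the CAMKV promoter, and I'd be comfortable reporting it that way. It makes CAMKV a good candidate for direct regulation, which you could follow up by seeing whether its expression falls when MYCN is depleted.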